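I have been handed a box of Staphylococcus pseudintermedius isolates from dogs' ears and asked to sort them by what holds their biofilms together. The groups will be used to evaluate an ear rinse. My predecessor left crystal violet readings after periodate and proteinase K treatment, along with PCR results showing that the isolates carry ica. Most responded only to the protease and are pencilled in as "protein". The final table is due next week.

What would justify that label? I need evidence that PNAG, the ica product, is dispensable. Protease sensitivity cannot supply it, because one matrix can need both polymers. Nor can periodate resistance, even with a good positive control. PNAG-dependent S. epidermidis can withstand periodate, probably because opening sugar rings leaves the chain connected. Labs disagree on how often, and some see no resistance, so I must check my own species.

My priority is therefore to cut PNAG directly. I will give washed wells dispersin B at 20 µg/ml for 30 minutes at 30°C, beside repeat periodate and protease treatments, matched buffers and known PNAG-dependent and PNAG-independent strains. After staining and blank subtraction, I will calculate 100 × (1 − treated/control) and compare it with replicate variation. I also need an anti-PNAG blot, since PCR does not demonstrate production.

Isolates detached by both enzymes become "mixed". Blot-positive ones among them that resist periodate would confirm the problem here. Protease-only, blot-negative isolates keep "protein". Until then, I will write "protein contributes; PNAG undetermined, possibly mixed".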